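How could a virus wipe out a bacterial culture and still be scored as harmless to it? Quite easily, if the scoring ends when untreated bacteria finish growing. That cutoff suits rapid killers, but some viruses strike afterwards. Any test timed for its quickest performers risks failing the ones that get there later.

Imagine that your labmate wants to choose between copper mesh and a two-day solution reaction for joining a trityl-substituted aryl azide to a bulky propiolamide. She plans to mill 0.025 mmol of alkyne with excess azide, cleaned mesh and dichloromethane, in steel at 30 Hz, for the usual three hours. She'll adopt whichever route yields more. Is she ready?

She's giving an awkward case an ordinary allowance of time, and whatever remains undone will be read as impossible. Her bulky pair is that late virus, and the mill timer is the cutoff. Mesh will probably lose a contest it might have won.

Now for the part you simply have to know. Sodium ascorbate can improve this reaction even though the copper is already metal. The reason is unsettled and the examples few, but leaving it out and stopping early can cost most of the achievable product. Have her add one equivalent, about 5 mg, and allow six to eight hours. She should check NMR conversion at three, six and eight, and compare final yields only when it has stopped rising.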